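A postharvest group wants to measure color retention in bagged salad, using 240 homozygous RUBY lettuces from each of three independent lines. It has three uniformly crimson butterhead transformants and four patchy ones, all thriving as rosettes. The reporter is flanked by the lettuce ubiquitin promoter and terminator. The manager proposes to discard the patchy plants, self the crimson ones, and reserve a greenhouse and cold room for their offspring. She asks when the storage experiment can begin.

**Question 1. Can she set a date now?**

She cannot, because the seed may never arrive. Deep red lettuce with this cassette can grow strongly and make yellow pollen yet set only 0–50 selfed seeds, against the usual thousand or more. Male sterility is the apparent reason. Even 50 seeds from a single-insertion plant would contain only about a dozen homozygotes under normal inheritance. This forecast rests on few plants, and some cultivars may not survive strong expression, so she should check survival and count filled seed before booking anything.

**Question 2. What gives the project its best chance?**

Most importantly, she should sow wild type now in staggered batches. From the first crimson plant's first flower, she should wipe donor pollen onto the stigmas, tag those heads, and harvest about two weeks later, leaving other heads to self. This should provide tens of progeny per line.

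She also needs at least six lines to finish with three. The patchy plants should stay, since they usually set seed and can have fully red offspring. If pink leaves would serve, the weaker Arabidopsis ubiquitin 10 promoter with the pea RBCS terminator is safer for seed. The 35S promoter silences too often in lettuce.

**Question 3. How will she know whether homozygous stock is attainable?**

First she should score 40–50 cross progeny per line. With k unlinked insertions, the pigmented fraction is 1 − (1/2)^k, giving half for one locus and three quarters for two. After selfing it is 1 − (1/4)^k. Pink seedlings count as carriers, patchy ones are listed separately as probable silencing, and green ones need genotyping if in excess.

Next she should progeny test red selfed offspring of single-locus lines, looking for parents that transmit RUBY to every seedling. If the insertion is harmless, the chance of no homozygote among n candidates is (2/3)^n, about 4% for eight. Homozygotes may be unobtainable with this cassette, so she should prepare a smaller experiment using hemizygotes.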